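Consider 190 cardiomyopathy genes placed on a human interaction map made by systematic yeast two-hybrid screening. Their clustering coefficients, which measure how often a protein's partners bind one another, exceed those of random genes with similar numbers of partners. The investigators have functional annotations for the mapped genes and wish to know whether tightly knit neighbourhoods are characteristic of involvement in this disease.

Disease genes concentrate in functions, such as muscle contraction, that have network positions of their own. Systematic screening and degree matching both leave this confounder intact. Compare instead with non-disease sets of the same functional composition.

Because genes carry multiple annotations, build these by swapping. Start with a random, equally sized set and calculate Σ(disease count − control count)² over broad process terms. Propose random gene replacements, keeping only those that lower the sum, until it plateaus. Make 1,000 such sets. Only clustering that remains unusual against them goes beyond annotated function.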